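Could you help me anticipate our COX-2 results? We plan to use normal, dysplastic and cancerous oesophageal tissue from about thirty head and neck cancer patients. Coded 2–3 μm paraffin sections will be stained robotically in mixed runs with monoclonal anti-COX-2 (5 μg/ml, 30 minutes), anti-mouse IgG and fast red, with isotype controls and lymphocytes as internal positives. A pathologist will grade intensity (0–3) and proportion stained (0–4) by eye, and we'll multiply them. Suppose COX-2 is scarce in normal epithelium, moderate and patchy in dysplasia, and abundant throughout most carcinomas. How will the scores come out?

Your scores will track COX-2 provided the stain preserves the differences and the reader can see them. On the staining side, 5 μg/ml is about 33 nM antibody, or roughly 3–7 pmol in 100–200 μl. A square centimetre of section holds a few hundred thousand cell equivalents, and at a rough 100,000 COX-2 molecules each, that is only about 0.05 pmol. Antibody should not run out, and 30 minutes is adequate for typical binding in such thin sections. Fast red deposition may plateau in the strongest tumours, but that would mainly compress differences among carcinomas, while the proportion score would still separate patchy from widespread staining.

Grading by eye could shift a borderline case by one category, such as from 2 × 2 to 3 × 2. The pathologist will also recognise the tissue type despite coding. However, the expected gaps between groups are roughly three to six points, and erasing them would take consistent misgrading against obvious differences in both colour and extent. Mixed runs and a single reader make that unlikely, so subjectivity should only blur neighbouring cases.

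You should see a clear rise from normal epithelium through dysplasia to carcinoma. As rough estimates on your 0–12 scale, expect 0–2 for normal tissue, 3–6 for dysplasia and 8–12 for most carcinomas, with some overlap and a few low-scoring tumours. The scores are ordinal, so they will give the correct ranking without measuring fold changes in protein.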